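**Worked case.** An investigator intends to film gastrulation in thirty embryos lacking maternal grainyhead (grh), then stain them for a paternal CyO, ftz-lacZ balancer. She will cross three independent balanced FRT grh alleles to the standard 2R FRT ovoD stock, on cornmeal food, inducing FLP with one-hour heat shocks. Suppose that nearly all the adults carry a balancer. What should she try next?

All three crosses share one engineered partner whose normality is taken on trust. When such a line has a peculiarity of its own, every experiment inherits it, and the variable under test takes the blame. Mice with human antibody receptors illustrate the pattern: their early tuberculosis counts can be inexplicably low without treatment, which may obscure an antibody's benefit.

Here the shared partner is the ovoD chromosome. It is lethal over grh alleles, probably because its transgene lies in grh. The missing flies might suggest heat injury, but gentler shocks and larger crosses would only cost more generations.

She should cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males, and shock the larvae at 37°C for one to two hours on each of two consecutive days. Non-balancer daughters, mated to males without GFP, will lay a few GFP-negative embryos, which she should pick for filming. Half should later stain for lacZ, but this marker may go undetected without maternal grh. If staining falls short, she should validate another marker or report the films without zygotic genotypes.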